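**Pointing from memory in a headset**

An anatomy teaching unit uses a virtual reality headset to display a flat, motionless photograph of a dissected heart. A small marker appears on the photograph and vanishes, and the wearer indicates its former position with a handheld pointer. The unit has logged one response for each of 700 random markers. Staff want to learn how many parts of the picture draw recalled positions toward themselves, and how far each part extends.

Such records arise when an uncertain memory is combined with expectations about the picture. Each response contains a small shared bias and considerable noise, just as a mouse click would. Fitting a few prototypes to these data presets the count and collapses extended regions into points. Placing those prototypes on anatomical landmarks still leaves their number untested. The remedy is to feed responses back as stimuli and estimate the complete distribution.

1. Calibrate the pointer, since a shared instrument error would also accumulate. Draw about 500 uniform starting positions.
2. Display photograph and marker for one second, pause for one second, and take the response with the photograph randomly offset. Store it in image coordinates.
3. Present each response to a wearer new to that chain, for approximately 20 iterations. Add more if the distribution is still changing.
4. Smooth the final points with Gaussian kernels about 0.04 of image size wide. For finer detail, average one Gaussian per chain, using its mean and its covariance plus λ²I, where I is the identity matrix and λ is 0.015 to 0.02.
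5. Describe each region's position, strength and elongation, expecting graded structure near contours and their junctions. Count a peak only if it survives halving the chains and altering the smoothing.
6. Insert random filler trials, which should leave the map unchanged if carryover is absent. Run chains within individuals to check that priors are shared.
7. Test whether neighboring errors agree in direction above chance, because unbiased responses also gather where noise is low. Measure precision separately through same-or-shifted judgments on a grid.

Report exposure, contrast, image noise and smoothing with the count, as each can change the map. The result concerns a group remembering single markers over seconds. Evidence that chains are more reliable than prototype fits given equal data is thin, so compare their split-half agreement on your own image.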